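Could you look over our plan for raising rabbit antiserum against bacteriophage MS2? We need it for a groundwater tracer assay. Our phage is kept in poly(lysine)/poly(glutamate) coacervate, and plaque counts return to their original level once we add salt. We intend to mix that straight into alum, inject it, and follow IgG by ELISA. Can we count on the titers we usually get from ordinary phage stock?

Plan for lower titers. Plaque counts show infectivity, which is a poor guide to antibody yield. The leftover polypeptides may shield epitopes or crowd phage off the alum, so treat them as a liability and expect no adjuvant bonus. This is a cautious extrapolation from sparse parvovirus evidence, so check it with MS2. Compare unheated released phage with ordinary stock at equal capsid and alum doses, including stock in release solution to isolate the salt's effect. Titrate IgG against native phage, and use ordinary stock for production until you have the answer.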